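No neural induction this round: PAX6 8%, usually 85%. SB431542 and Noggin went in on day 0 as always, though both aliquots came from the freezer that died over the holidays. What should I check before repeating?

My best bet is that the Noggin lost activity when the freezer warmed. SB431542 in DMSO is much more tolerant, but replace both, since that costs less than another failed run. Check these in order:

- Noggin is the most vulnerable because it is a protein. To confirm, give cells BMP4 for an hour with old, new or no Noggin, and blot for phospho-SMAD1/5. Active Noggin should suppress the signal.
- Other reagents from that freezer may have suffered, particularly N2, B27, serum replacement and Matrigel. Replace any that thawed, along with media made from them.
- SB431542 may have taken up water and precipitated. Look for crystals, or test whether it blocks Activin-induced phospho-SMAD2.
- The starting cells may have been poor. Confirm OCT4 above about 90%, a negative mycoplasma test and your usual day 0 density.

If the cultures looked neuroepithelial as usual, first restain alongside a known positive sample, especially if the PAX6 antibody shared that freezer.

The simplest test is to repeat now with fresh reagents, adding one well with old Noggin and new SB431542, and one with the reverse. Include another with 100 nM LDN193189 replacing Noggin, which gives you a cheaper, sturdier alternative. If even the fresh conditions fail, thaw an earlier vial of cells.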